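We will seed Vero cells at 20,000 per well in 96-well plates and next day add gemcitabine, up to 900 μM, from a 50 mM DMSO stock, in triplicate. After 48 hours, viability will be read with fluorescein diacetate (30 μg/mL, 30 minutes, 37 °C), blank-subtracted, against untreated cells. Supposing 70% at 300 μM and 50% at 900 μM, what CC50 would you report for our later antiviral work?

Taken literally, the curve reaches 50% at 900 μM, but the solvent rises with the drug. A 50 mM stock gives 0.6% DMSO at 300 μM and 1.8% at 900 μM, while the reference wells contain none. Vero cells generally tolerate 0.6%, whereas 1.8% for 48 hours could lower the signal by roughly 10–30%. That matters because the crossing rests entirely on the top dose. If solvent alone left 80%, viability relative to vehicle would be about 63%, and the midpoint would not have been reached.

Fluorescein diacetate also reports total esterase activity in intact cells, so growth arrest lowers the signal relative to dividing controls. Gemcitabine could give much of the 30% loss at 300 μM without killing. This affects the interpretation, although growth inhibition is conventionally included in a CC50.

The defensible report is CC50 greater than 300 μM at 48 hours, noting that the apparent 900 μM value is confounded by 1.8% DMSO. The drug-only value probably lies above 900 μM. Establishing it requires matched vehicle at each dose or, better, a neutralised aqueous stock of gemcitabine hydrochloride, using the same cell density and exposure as the antiviral assay.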